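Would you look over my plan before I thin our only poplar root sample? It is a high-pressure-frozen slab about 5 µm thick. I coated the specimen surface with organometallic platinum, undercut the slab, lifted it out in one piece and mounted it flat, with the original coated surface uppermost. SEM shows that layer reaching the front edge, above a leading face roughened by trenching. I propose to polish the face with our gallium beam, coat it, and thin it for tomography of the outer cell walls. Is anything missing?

Your plan is sound as it stands. Polishing and then coating falls short when the polishing beam enters through bare material, as happens with sections freshly sliced from inside a block. Irregularities on such a top are thought to become grooves in the face, leading to patchy platinum and thickness streaks. Those sections need a cap first. Your slab kept its coated surface on top, right up to the edge, so the beam already meets platinum first.

Start by confirming that the attachment is firm. Position the grid perpendicular to the ion beam and polish the leading face through the existing layer. A cleaning cross-section at 30 kV and 1 nA, set to a depth of about 4 µm, is a reasonable starting point. There should be no need for a slower polish.

Image the face before moving on. Should it be furrowed, find out whether the top layer held before you turn the current down. Once it is smooth, tilt back to about 10° and deposit organometallic platinum on it for about 60 seconds. Injectors differ, so aim for enough to leave a thin front layer at the end.

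Take the slab to 2 µm with 1 nA, then 1.4 µm with 0.5 nA, 800 nm with 0.3 nA and 500 nm with 0.1 nA. Make the last passes at 50 pA until you reach 150–200 nm, adding 0.4–0.8° of overtilt so the back keeps pace with the front.

In the cryo-TEM, you want an uninterrupted platinum rim and little streaking. Lines that begin at breaks in the rim implicate the polish or face coating. None of these steps will rescue badly vitrified tissue.

These settings have only qualitative backing from one instrument, and other groups' results vary. As you have just one slab, check them on a piece of spare frozen material beforehand.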